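A mycologist would naturally assume that a spore untouched by a dye that cannot enter airway cells must lie inside one. However, those cells also make external spores stain poorly, probably by arresting germination, so uptake is overstated.

A virologist might equally assume that a cell lacking a reporter virus's fluorescence is uninfected. Yet infected cells darken as they fuse and die, so infection is understated. Both assays confuse a change in condition with the thing they were built to score.

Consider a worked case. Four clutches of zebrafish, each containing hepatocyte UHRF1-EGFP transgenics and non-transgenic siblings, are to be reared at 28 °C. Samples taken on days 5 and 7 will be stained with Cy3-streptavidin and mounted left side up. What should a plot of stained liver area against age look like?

This boundary, too, is drawn by a signal that the experiment may suppress, and whatever stops signalling drops out of the total. Hepatocyte biotin corresponds to the spore wall or viral fluorescence, and UHRF1 to the suppressing influence. Expect measurable livers in both groups on day 5, followed by an apparent collapse in transgenics alone, a timing particular to this model.

That plot would exaggerate shrinkage, because the unstained livers persist and show EGFP. For a valid comparison, calculate d = ln(EGFP area / Cy3 area) for each day 5 transgenic. If exp(mean d) has a confidence interval tightly around one, and d doesn't vary with size, plot EGFP areas for transgenics and Cy3 areas for siblings.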